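Glance at zebrafish larvae after days in a kinase inhibitor, see certain genes elevated, and you might decide that the kinase represses them. But those genes fell at first. By harvest, the kinase's target is phosphorylated again, possibly through feedback.

Now take yeast treated with fluconazole and a second drug. Two partners can kill equally well on day one, yet by day three one permits regrowth, and we don't know why. Both stories tell us that an opening effect needn't survive continued treatment.

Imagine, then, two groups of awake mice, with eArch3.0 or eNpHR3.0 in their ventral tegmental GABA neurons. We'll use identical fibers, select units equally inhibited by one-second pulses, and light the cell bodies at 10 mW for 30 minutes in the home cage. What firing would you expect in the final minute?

Notice that we match the tools briefly and judge them much later, after responses have had time to erode. Our opsins are the two partner drugs, and equal starts needn't give equal finishes. Our last minute is the late larval sample: see normal firing there, and you might think an opsin never worked.

You couldn't deduce which one lasts. As it happens, eArch3.0 can wane within a minute here, for no established reason, while eNpHR3.0 can still suppress firing at 30. So expect lower firing with eNpHR3.0, and choose it for long sessions. But labs have had mixed results, so check. Plot firing against its light-off level, second by second and then minute by minute, and look for any climb toward baseline.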